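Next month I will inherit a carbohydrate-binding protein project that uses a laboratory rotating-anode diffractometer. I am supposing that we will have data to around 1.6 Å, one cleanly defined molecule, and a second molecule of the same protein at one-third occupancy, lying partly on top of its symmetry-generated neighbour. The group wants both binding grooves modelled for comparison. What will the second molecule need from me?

The X-ray source makes no difference to the difficulty. That molecule will have a third of the usual density, mixed with its neighbour's, so tracing its groove directly would be error-prone. I should build it in a temporary tripled cell.

I will first look for twinning, a symmetry error or superlattice reflections, since finding any would send me back to processing. Otherwise I will triple whichever axis avoids clashes and multiply its index by three. The model gets three translated good molecules and one weak one, all at full occupancy. Every reflection gets a free-R flag, with existing flags preserved, so that REFMAC5 fills the unmeasured ones from the model. That separates the densities without telling me anything new experimentally, hence strict geometry and rotamer checks every round.

I expect easier building with errors still visible, though I would change my mind if residues that looked convincing kept producing difference peaks back in the true cell. I will collapse to that cell, restore 0.33 occupancy, refine, and check R-free and difference density before comparing the grooves.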